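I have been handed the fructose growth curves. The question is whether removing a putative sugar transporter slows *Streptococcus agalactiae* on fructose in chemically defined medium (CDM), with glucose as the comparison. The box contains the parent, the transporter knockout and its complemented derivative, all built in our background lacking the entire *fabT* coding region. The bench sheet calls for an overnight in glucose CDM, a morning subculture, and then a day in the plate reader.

My first thought concerns that overnight. With wild-type *S. agalactiae*, one to three cultures in CDM can enrich mutants of FabT, the repressor of fatty acid synthesis. Cultures that began with the same allele can then differ by the time they reach the plate. For such strains I would preculture in Todd Hewitt, wash, enter CDM at the last moment and sequence *fabT* from the measured populations.

But all three of my strains already lack the gene. There is no working copy to lose, and I am asking about the transporter within that shared background. I can follow the bench sheet, and I have no *fabT* to sequence.

1. I will streak each strain and pick three colonies as independent replicates.
2. I will grow each overnight in glucose CDM, then dilute into fresh medium and harvest at an OD600 near 0.4.
3. I will wash twice in sugar-free CDM, since leftover glucose could hide a fructose defect.
4. I will inoculate fructose, glucose and no-sugar wells at about 0.05, add uninoculated blanks, and read every ten minutes at 37 °C.
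5. After subtracting blanks, I will fit the straight portion of ln(OD) against time. The slope is the growth rate, and I will record lag separately.
6. For each replicate, I will divide the fructose rate by the glucose rate and compare that ratio across strains, keeping the raw rates alongside it.

If the knockout is slower specifically on fructose and complementation restores growth, I will take that as support for a role in fructose use. My write-up will state the genetic background, as it would for any strain comparison. The plates can be streaked this afternoon.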